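A cell biologist would naturally assume that cells bathed in CK-666, an inhibitor of actin branching, lack branched actin. In serum-containing medium, much of it persists, possibly because serum counteracts the drug. Applying an inactivating treatment does not establish that the activity has gone.

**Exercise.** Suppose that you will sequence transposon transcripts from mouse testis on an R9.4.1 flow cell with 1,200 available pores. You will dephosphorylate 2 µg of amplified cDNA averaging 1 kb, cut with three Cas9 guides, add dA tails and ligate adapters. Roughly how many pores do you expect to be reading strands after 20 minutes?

**Solution.** The design equates "treated" with "unreactive". Wherever a treatment spares some activity, a large supply of material can make that fraction dominate the result.

The phosphatase corresponds to the drug, and continued adapter ligation to the persisting branches. Ligation probably occurs at the 3′ hydroxyls, giving products that enter pores but yield no insert. This sample has about 6 pmol of ends, thirty times as many as equal input of 30 kb DNA. If mouse cDNA behaves like human cDNA, as seems likely, expect fewer than 120 pores reading and more than 600 showing adapter. You might wrongly blame the guides.

Lowering serum helps the drug, but even perfect dephosphorylation leaves these hydroxyls available. They must be blocked beforehand. Use 20 U terminal transferase with 0.1 mM ddGTP and 0.25 mM CoCl₂ for two hours at 37 °C, then inactivate and purify. Because Cas9 remains on one cut end, also digest it with thermolabile protease before tailing, for an expected gain of about fourfold. Inactivate the protease, finish the library, and inspect the pores again, when very few should show adapter.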